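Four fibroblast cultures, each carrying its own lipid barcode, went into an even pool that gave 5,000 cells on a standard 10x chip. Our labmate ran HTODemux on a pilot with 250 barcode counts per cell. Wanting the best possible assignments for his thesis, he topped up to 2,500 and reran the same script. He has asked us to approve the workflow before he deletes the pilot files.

Trusting the deepest run is customary, but it assumes accuracy can only level off. With HTODemux or GMM-Demux it can decline, as singlets get relabeled doublets. This is not widely tested, so he should compare both runs against the detectable rate expected from loading: 5 × 0.8% × 3/4 = 3%. A climb beyond that suggests miscalls.

Unless noisy, his pilot was already deep enough. Above roughly 100 counts, demux_tags or deMULTIplex2 is the safer choice. Any replacement needs checking too, since hashSolo and low-threshold hashedDrops can accept doublets, and hashedDrops at its defaults can leave sound cells unlabeled.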